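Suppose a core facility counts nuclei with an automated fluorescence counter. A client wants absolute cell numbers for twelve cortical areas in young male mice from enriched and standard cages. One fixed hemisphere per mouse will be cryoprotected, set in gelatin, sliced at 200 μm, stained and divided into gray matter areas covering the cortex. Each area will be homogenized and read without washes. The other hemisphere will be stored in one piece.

**1. Will precise, wash-free readings be enough?**

No. Regional counts from this preparation total roughly a quarter to a third less than the opposite cortex dissected whole, even when nothing is washed. The counter measures only the suspension it receives and cannot reveal that difference.

**2. What else should the facility count?**

It should count each stored hemisphere's cortex whole, using the same instrument, outer boundaries and white matter rule. For a few mice, it should also count the sectioned side's white matter and trimmings inside that outline and add them to the sum. This tests whether the sides simply contain different tissue, in which case scaling up would inflate the gray matter numbers.

**3. When should the readings be adjusted?**

With no gap, they stand. If the additions close the gap, only missed gray matter needs correcting. If a consistent gap survives, a reasonable though unvalidated first choice is F = intact total / matching sectioned total. Apply each mouse's F to its areas before calculating housing group means, and deliver raw readings and factors as well.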